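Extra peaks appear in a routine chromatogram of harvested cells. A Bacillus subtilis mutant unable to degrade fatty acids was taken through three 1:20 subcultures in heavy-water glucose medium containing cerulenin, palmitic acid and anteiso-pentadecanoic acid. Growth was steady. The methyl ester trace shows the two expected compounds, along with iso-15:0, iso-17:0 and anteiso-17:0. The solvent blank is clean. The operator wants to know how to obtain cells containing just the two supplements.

The likely cause is an early harvest. The extra peaks are the organism's own chains. Three subcultures predict a carryover of 20^(-3), about 0.01%, but this counts only molecules present at the start. Synthesis may persist while cells adapt, although that explanation has not been tested. Correct the procedure as follows.

1. Verify the inhibitor. Potency differs between lots, so test concentrations around 50 µg/mL and select one that arrests unsupplemented cells while supplemented cells grow. Add freshly made solution immediately before inoculating.

2. Verify the medium. Use 8 mg/L of each fatty acid, which provides a high-melting and a low-melting component, and 10 g/L fatty-acid-free serum albumin. Start with cells gradually acclimated to heavy water.

3. Lengthen the series. Subculture 1:20 at an OD600 of 0.8–1.0, and expect about five to eight rounds in total. Support for this range is limited, and your strain may differ.

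4. Include a cerulenin culture without fatty acids in every round. If it grows, inhibition has failed. If it does not, slight synthesis is still possible.

5. Run GC/MS on every round, since this alone tells you when to stop. Plot the unsupplied chains as a share of the total. Inspect the spectra of the two expected compounds as well. With ordinary glucose in heavy water, cell-made versions carry some deuterium and elute earlier and more broadly than unlabeled supplements.

6. Stop when native chains are undetectable or within your tolerance. Return to step 1 if the plot flattens above that level.

7. Profile the final pellet, and use its measured proportions in any contrast calculation, since they need not match the feed.

For earlier pellets that were never analyzed, record the number of subcultures and state that an unknown amount of native fatty acid may remain. Never report calculated carryover as purity.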